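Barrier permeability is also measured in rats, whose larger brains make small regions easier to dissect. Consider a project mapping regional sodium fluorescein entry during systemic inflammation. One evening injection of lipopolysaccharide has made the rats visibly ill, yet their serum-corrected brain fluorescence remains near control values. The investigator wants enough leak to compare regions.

Pilot a repeated lower dose before escalating, since a single injection may become lethal before it yields useful leak. In C57BL/6 mice, 3 mg/kg can be insufficient and 5 mg/kg sometimes fatal, whereas 2 mg/kg intraperitoneally, an hour after lights-off on two successive days, can produce consistent, survivable leak. Even in mice, laboratories report mixed outcomes, and these amounts are not established for rats. Select a reduced dose with veterinary advice, give it on both evenings, and check survival and uptake against vehicle controls 24 hours after the last injection.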